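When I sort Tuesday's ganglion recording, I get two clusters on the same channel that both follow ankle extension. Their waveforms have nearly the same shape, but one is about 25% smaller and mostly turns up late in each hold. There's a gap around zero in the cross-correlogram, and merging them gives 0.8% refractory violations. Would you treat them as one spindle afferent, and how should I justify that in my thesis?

Yes, I'd merge them. Matching shape, shared tuning and a refractory gap suggest one afferent whose spikes shrink during sustained firing or with slight movement.

Plot amplitude against time in the hold and preceding interspike interval, looking for a continuous transition. Check that the merged firing rate adapts smoothly and that the gap outlasts your sorter's dead time, which can create a gap even between different neurons.

In the thesis, show those plots, overlaid waveforms and correlograms. Report the 0.8% with its refractory window and firing rate, and whether your conclusions survive without the merge. Call it a putative spindle afferent unless you have confirmation, such as a pause during an evoked muscle twitch.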